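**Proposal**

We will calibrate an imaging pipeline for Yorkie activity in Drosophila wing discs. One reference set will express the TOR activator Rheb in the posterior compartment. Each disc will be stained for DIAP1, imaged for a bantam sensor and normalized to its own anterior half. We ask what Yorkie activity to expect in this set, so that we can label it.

**Review**

Variation in staining between discs is the obvious worry, but the internal normalization handles it. My concern is that a sweeping change in physiology is being read through products that cells must make and maintain. Those steps can shift independently of the process of interest. Similarly, a lysosome inhibitor can erase the usual senescence stain from cells that still look senescent, probably by disrupting the enzyme that develops the colour.

Here, expect less DIAP1 and a brighter sensor, meaning less bantam activity, but no detectable loss of Yorkie activity. DIAP1 appears to fall after transcription. The set would be labelled low, and the pipeline would inherit that mistake.

Agreement between these two targets cannot establish the label. Assign it from fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, with Yorkie knockdown as the low standard, and measure enhancer occupancy where readouts disagree. Label any TOR-inhibited set the same way, because its Yorkie will look more nuclear in the pouch while binding and output drop.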